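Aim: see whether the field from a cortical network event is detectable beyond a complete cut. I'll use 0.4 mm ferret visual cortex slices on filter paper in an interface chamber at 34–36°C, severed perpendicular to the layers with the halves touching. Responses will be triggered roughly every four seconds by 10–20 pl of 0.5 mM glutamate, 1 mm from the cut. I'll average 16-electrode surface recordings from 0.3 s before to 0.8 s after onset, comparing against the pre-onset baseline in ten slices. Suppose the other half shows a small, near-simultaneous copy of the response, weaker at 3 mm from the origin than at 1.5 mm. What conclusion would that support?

Let's ask what can cross the cut. Axons are severed, but the touching halves and wet filter paper form a continuous conductor. Currents from the active half should therefore produce a voltage on the other side that has the same time course, has essentially no delay and shrinks with distance.

Could glutamate be activating the other half directly? We deliver only 5 to 10 femtomoles, and diffusion over 1 mm takes minutes, with dilution and uptake along the way. We would need an effective concentration to arrive within milliseconds, so we can dismiss that.

Could the copy come from the recording system? Activity at a shared reference would appear about equally on all channels, so it would not explain the decline between 1.5 and 3 mm. An ejection artefact would follow the brief pulse and would be unlikely to reproduce the network event's waveform. Neither fits our pattern well.

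So we can conclude that the event's field is detectable beyond a complete cut, most plausibly by passive volume conduction, at 0.5 mm past the cut and more weakly at 2 mm if we measure along the line from the origin. That meets our aim. The amplitude and reach belong to this preparation, since an interface chamber has little fluid to shunt the current. The result does not show that neurons in the other half respond to the field, which would require recording their spikes or transmembrane potentials.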